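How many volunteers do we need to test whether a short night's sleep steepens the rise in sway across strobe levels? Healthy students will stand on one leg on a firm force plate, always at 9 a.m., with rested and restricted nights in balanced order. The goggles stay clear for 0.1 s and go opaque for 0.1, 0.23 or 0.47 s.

**Best answer:** Time of day is the usual objection, but your fixed appointment covers that. I'd question the slope, because your horizontal axis is a control that alters two things at once. When both can affect the response, higher numbers needn't produce more of it.

Here, occlusion climbs from 50% to 82.5% while flicker slows from 5 to 1.75 Hz. Slower flicker may be less unsettling, though that is untested. A sample size built on a rising line would overestimate your power, and you could wrongly dismiss sleep loss.

These levels aren't an ordered dose. In rested, healthy adults doing your task, expect center-of-pressure velocity to be nearly half again its eyes-open value by 50% occlusion, and to change little thereafter. Add an eyes-open baseline and treat the settings as counterbalanced categories. Pilot both sleep conditions, then calculate your numbers from the variability of the sleep effect on the baseline-to-strobe increase at one prespecified setting.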